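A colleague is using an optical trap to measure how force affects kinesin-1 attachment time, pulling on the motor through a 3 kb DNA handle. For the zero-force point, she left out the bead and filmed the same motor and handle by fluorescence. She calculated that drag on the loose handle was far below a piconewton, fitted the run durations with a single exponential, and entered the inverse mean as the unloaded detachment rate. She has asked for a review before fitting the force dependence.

The zero-force point needs a bare-motor measurement beside it. The drag calculation is sound, but a fluorescent run ends only when the motor escapes the microtubule. The loose handle slows diffusion roughly tenfold, giving a detached motor longer to rebind, and such brief gaps are invisible on camera. Under tension, recoil exposes detachments as backward slips, provided they exceed the detection limit. Her two assays may therefore count different events.

She should expect the loose handle to add roughly 35-50% to the duration, which would make load appear to speed detachment more than it does. The good exponential fit is no protection, since merged runs remain exponential.

She should label the handle in a second color, score motors with and without it separately, fit both with the same minimum duration, and bootstrap the ratio of means. Both durations belong in the report, and the trap data should receive no such correction.

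The factor rests on limited evidence, and rebinding is inferred. If it is responsible, a shorter handle should shrink the ratio.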